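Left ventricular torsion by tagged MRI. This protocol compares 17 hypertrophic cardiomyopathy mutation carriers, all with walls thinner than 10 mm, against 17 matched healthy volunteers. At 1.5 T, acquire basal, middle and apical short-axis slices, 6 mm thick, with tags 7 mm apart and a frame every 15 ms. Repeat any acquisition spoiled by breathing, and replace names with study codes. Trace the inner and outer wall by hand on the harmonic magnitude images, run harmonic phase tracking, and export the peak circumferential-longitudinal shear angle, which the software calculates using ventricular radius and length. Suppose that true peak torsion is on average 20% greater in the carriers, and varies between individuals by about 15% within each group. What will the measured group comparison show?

Your expected difference needs to be set against both biological scatter and tracking error. With 17 people per group and 15% variation, the standard error of the difference is about 5% of the control mean. A 20% increase is therefore nearly four standard errors before measurement noise is added.

Hand contouring could matter because the inner wall rotates more than the outer wall, so shifting a border changes the average. However, the motion itself comes from tag phase, and the contours mainly select the tissue included. A border error of about a millimetre should alter torsion or the calculated radius by roughly a few percent. Even a generous 10% random measurement error raises the within-group spread only from 15% to 18%, leaving the difference at about 3.2 standard errors. It would take random error near 25% to make the result marginal. A systematic tracing bias approaching 20% is implausible with coded scans and no hypertrophy to distinguish the carriers.

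I would also check whether the tags last and can be followed. Myocardial T1 at 1.5 T is roughly a second, while torsion peaks around 300 to 400 ms, so useful contrast should remain. Tissue moving at roughly 5 to 10 cm/s travels 0.75 to 1.5 mm per frame, comfortably below the 3.5 mm half-spacing at which phase tracking becomes ambiguous. Tags 7 mm apart resolve gradients across a thin wall poorly, but your endpoint uses rotation averaged around each slice, and any smoothing should affect both groups similarly.

You should see peak torsion about 20% higher in the carriers, most likely statistically significant, with roughly 85 to 95% power. The 95% confidence interval will extend about 11 to 13 percentage points either side of the observed difference. Individual values will overlap, but the protocol should recover the group difference as it stands.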